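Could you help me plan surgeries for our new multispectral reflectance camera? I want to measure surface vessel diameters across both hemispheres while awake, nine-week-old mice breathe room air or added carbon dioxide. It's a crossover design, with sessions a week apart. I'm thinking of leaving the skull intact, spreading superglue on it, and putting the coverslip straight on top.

Swap the superglue for NOA61, an ultraviolet-curing adhesive. One wet coat of superglue under glass leaves lasting blind spots, whichever camera you use. NOA61 leaves fewer, with more vessels visible.

Apply it to clean, dry skull, add the coverslip, and chase out every bubble under magnification. Then protect the eyes and cure until solid, two to five minutes at 310–330 nm.

Whether thin superglue coats would match it is unsettled. Labs also differ in their results, so compare it with your usual mounting on surplus cadavers. Plan the crossover around NOA61.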